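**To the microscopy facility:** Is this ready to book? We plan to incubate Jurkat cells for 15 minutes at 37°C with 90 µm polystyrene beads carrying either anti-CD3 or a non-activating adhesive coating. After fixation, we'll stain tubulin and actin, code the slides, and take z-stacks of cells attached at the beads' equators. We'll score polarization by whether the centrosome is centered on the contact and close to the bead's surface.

**Reply:** Subjective scoring is the common concern, but coding the slides keeps expectations from favoring either group.

Whenever distance to a particle stands for polarization, I ask whether the particle could finish up within the cell, where it might neighbor an organelle by luck. Jurkat cells can efficiently engulf 4.5 µm anti-CD3 beads, so short distances to those can mislead.

That requires a bead that the cell can enclose. Yours are about eight times the width of a 10–12 µm Jurkat cell, which will spread against one much as it would against a wall. The contact must remain at the cell's surface, so your score means what you intend.

Please book the session as planned. Use steps of about 0.2 µm, choose fields at random, and score at least 70 cells for each coating.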